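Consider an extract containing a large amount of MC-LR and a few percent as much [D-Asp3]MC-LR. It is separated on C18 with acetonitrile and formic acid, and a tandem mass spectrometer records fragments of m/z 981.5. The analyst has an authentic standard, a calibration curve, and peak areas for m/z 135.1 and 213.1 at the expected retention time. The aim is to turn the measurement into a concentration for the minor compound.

Each peak area sums the signals of all molecules that elute together, share the precursor mass and yield the chosen fragment. Removing one methyl from MC-LR gives m/z 981.5 wherever the loss occurs. Some isomers lacking an Adda backbone methyl, called dmAdda variants, can also coelute with [D-Asp3]MC-LR and still yield 135.1 and 213.1.

Let A be the analyte amount and I the amount of these variants. With equal response, 135.1 reports A + I, so the fractional overestimate is I/A. If I were one hundredth of MC-LR and A four hundredths, the result would be a quarter too high. Since 213.1 rises too, the ion ratio can pass.

To remove I, we need fragments whose mass depends on where the methyl is missing. A fragment containing that site is 14 Da lighter than it is in MC-LR. The fragment covering residue 3 but excluding Adda is therefore 539.3 for the analyte and 553.3 for the variants. The fragment covering the Adda backbone but excluding residue 3 is 375.2 for the analyte and 361.2 for the variants. The procedure follows from this.

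1. Quantify on 981.5 → 539.3 and qualify on 375.2, adding 599.4 for confirmation.
2. Confirm separation from [Dha7]MC-LR, which also gives 539.3. Without a standard, use MC-LR as its approximate retention marker.
3. Monitor 553.3, 361.2 and 585.3. Coincident peaks under the analyte indicate dmAdda variants.
4. Establish quantitation limits on the weaker selective ions, lengthening dwell times or concentrating the extract if needed.
5. In real extracts, calculate concentrations separately from 539.3, 375.2 and 135.1 against the standard. The first two should agree, and any excess from the third suggests I.

The variants' usual abundance is uncertain, and their assignments lack authentic standards, so validate the transitions and elution order locally. When A greatly exceeds I, the bias becomes negligible.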